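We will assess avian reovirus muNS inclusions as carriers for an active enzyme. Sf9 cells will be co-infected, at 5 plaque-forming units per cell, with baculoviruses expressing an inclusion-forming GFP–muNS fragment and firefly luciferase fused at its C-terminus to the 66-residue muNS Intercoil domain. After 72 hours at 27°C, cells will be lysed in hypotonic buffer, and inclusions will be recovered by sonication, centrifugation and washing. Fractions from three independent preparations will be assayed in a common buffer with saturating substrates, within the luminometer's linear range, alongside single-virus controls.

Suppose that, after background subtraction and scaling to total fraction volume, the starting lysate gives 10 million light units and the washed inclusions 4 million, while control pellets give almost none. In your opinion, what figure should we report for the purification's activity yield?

If this yield turned out wrong despite clean controls, the likeliest explanation would be that a light unit meant something different in the lysate than in the inclusions. Your single-virus pellets test whether activity sediments without capture, but they can't test that equivalence.

One candidate is the Intercoil tag, which might impair folding or obstruct the active site. However, the same fusion supplies both readings. Even if the tag halved its activity, both numbers would halve and the ratio would survive. That would matter for a comparison with untagged luciferase, but it doesn't affect recovery through this purification.

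The other is that the fractions might report differently, because crude lysate inhibits the enzyme or because the particles scatter light and slow substrate access. Moving the yield from 40% to 30% or 50% would need a differential bias of about a quarter. With signals this strong you can dilute into the common buffer until inhibition and turbidity are slight, and saturating luciferin and ATP should readily penetrate such small particles. Besides, much of the enzyme in the starting lysate is probably already in inclusions, and any real loss of activity during sonication or washing properly belongs in an activity yield.

I would report 40%, from 4 million divided by 10 million light units, described as the luciferase activity of the starting lysate recovered in washed inclusions. The nearly inactive control pellets support attributing that recovery to capture by muNS. The figure measures recovered activity, so it needn't equal the fraction of luciferase protein recovered.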